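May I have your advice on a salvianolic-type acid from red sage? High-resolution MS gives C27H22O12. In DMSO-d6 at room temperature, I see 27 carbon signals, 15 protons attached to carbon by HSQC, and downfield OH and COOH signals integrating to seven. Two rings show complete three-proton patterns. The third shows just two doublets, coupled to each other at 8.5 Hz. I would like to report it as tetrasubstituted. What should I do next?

Go ahead with that assignment. Broadened, invisible C–H signals are a concern in these acids when atoms remain unaccounted for or a coupling has no partner. Your 15 carbon-bound and seven exchangeable protons supply all 22 hydrogens, and all 27 carbons are present, so there is no reason to add D2O or warm the sample. The mutually coupled doublets indicate adjacent protons on a 1,2,3,4-tetrasubstituted ring. Place its substituents and connect the units with an ordinary HMBC, then compare your shifts with those of known acids of that formula.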